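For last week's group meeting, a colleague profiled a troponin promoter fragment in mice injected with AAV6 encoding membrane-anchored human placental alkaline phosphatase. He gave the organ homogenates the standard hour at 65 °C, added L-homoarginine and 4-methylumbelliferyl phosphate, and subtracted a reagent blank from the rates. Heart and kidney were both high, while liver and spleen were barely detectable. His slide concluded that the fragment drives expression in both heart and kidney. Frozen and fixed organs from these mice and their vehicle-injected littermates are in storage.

Assay the kidneys of several vehicle-injected littermates side by side with the treated kidneys. Mouse kidney can keep substantial native phosphatase activity under exactly these conditions, so the renal bar should be regarded as probable background for now. A reagent blank accounts only for the reagents, and low liver and spleen values say nothing about enzymes in kidney. Support for this caution is limited to small groups of male C57BL/6 mice, which is another reason to measure it in his own animals.

The rerun should include all the other organs from both groups. He should calibrate the slopes against placental phosphatase standards, correct for protein content, and report each organ's treated mean less its vehicle mean, with a confidence interval.

The fixed material supplies the second essential check. He should stain whole pieces and sections from each organ, including littermate controls and a tissue already known to contain the reporter.

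His renal claim survives only if treated kidneys exceed the controls and staining or reporter mRNA corroborates the difference. If the two groups are comparably high and staining is negative, he should attribute the activity to background and explain its removal from the specificity comparison. Even then, a large, variable baseline may obscure faint expression.

Should the stored controls prove unusable, the slide ought to read: "Renal expression is unresolved because endogenous kidney activity can persist in this assay." The heart result stands as long as vehicle hearts read low.

Before describing the fragment as inactive in liver and spleen, he should test both for vector genomes by qPCR. Finding genomes would support restriction by the promoter, whereas finding none would leave that question open. Whatever pattern emerges applies to AAV6 at his dose and by his injection route.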